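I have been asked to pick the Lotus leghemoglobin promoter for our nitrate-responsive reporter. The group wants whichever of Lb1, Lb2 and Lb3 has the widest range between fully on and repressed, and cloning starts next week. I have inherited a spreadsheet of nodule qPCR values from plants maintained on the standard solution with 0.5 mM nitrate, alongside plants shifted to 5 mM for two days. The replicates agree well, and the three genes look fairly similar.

Before ranking anything, I need a measurement of "fully on", and this sheet may not have one. Plants nodulate well at 0.5 mM, yet two days of it can cut Lb1 transcripts by over half and Lb3 by about a third. The range I would calculate is the true range multiplied by (1 − f), where f is the share already lost. That penalizes the most sensitive gene, which could be the very one we want.

Can I just divide by that factor? I do not trust borrowed values, since they describe brief exposure and these plants had weeks of it.

So I will request fresh plants, inoculated and grown for four weeks without nitrogen. They will spend their last two days on no nitrate, 0.5 mM KNO₃, 5 mM KNO₃ or matching KCl. After a single harvest, I will run gene-specific assays with two stable references and rank by expression at zero divided by expression at 5 mM. Transcript levels also reflect RNA decay, so the chosen promoter will still need testing in the reporter.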